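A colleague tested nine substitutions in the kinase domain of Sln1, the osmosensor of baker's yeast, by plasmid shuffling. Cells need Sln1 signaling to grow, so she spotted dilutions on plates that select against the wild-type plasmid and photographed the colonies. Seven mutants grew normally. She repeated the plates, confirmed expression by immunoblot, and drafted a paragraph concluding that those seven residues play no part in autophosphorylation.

The plates show that seven mutants supply enough phosphate to keep cells growing. That may take only a modest share of normal activity, especially if the plasmid overexpresses the receptor. Repeated plating meets the same ceiling, and the immunoblot measures only abundance, so the conclusion needs a direct enzyme assay.

She should purify the seven variants, a reference, and a negative control with alanine in place of the accepting histidine. Sln1 has its own receiver domain, so every construct should also have the receiver aspartate changed to alanine to stop phosphate moving onward.

She should then incubate equal amounts with [γ-32P]ATP, sample while reference labeling is still linear, and quantify label and protein on gels in three or more runs. Relative activity is the variant's slope of background-corrected label per protein over the reference slope. Values clearly below a cutoff outside reference variation, perhaps one half, identify important residues despite normal growth. Weak variants need a size-exclusion check for aggregation. Until then, her draft can claim only that the mutants support growth.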